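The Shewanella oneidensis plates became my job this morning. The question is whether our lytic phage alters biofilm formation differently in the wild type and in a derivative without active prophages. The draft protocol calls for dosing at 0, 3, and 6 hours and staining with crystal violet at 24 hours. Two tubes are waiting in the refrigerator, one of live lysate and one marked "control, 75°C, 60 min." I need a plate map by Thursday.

That second tube is really another treatment. Heated stock can build up Shewanella biofilm with or without active prophages. If I normalize to it, a real rise in the wild type could shrink, and an unchanged derivative could seem to lose biomass. Nor can I assume that the effect cancels, because nobody knows whether live stock shares it.

My map therefore needs medium-only wells for both strains at all three times. Onto 200 µL of culture seeded at an OD600 of 0.15, I will pipette 10 µL of medium (U), live phage at about 10^6 PFU (P), or heated stock diluted to match (H). That makes eighteen conditions, plus blanks. I will take OD600 before staining to follow the killing.

After blank subtraction, each day's means give me two results per strain and time, 100 × (P − U) / U and 100 × (H − U) / U. I will plot both and compare the strains using the first.

Other groups have had mixed outcomes with heated stock, so I will also tabulate H/U to see whether our batch departs from one.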